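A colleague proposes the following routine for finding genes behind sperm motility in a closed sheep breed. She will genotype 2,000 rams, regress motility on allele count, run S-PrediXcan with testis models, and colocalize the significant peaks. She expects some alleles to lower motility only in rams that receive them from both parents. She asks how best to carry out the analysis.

A quick run of this plan could report nothing at the very loci she expects. For a fully recessive allele at 25% frequency, additive coding loses about 60% of the chi-square signal, and a missed peak never reaches colocalization.

In Brown Swiss bull fertility, recessive input brings out such loci and supplies candidate genes despite dosage-trained models. That benefit can't be assumed in sheep, so she should compare inputs directly.

She should add scans coding reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and 0/0/1, with minor allele and tested homozygote frequencies above 0.5%. After picking the smaller P value per variant and flipping 1/0/0 effects, she can run S-PrediXcan and colocalization on both sets, covering peaks from either scan.

If the gene lists match, additive input suffices. If recoding adds genes, she should repeat the scans, selection and S-PrediXcan on simulated null traits reflecting flock relatedness, using empirical thresholds if inflated. I recommend proceeding with these additions and reporting the colocalizing survivors as candidates rather than causes.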